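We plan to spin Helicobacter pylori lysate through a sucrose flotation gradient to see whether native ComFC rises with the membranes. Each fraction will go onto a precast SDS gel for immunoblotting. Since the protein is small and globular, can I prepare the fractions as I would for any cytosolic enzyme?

Native H. pylori ComFC becomes undetectable after boiling, at least with one antibody, while unboiled material gives a faint but usable band. Routine heating could therefore blank your whole gradient, however ordinary the protein looks.

If your antibody is a different one, first blot heated and unheated input beside matching deletion-strain controls, and use heat only if the specific band holds up fully. Otherwise, collect fractions on ice with protease inhibitors, add SDS buffer at the last moment, and load them unboiled.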